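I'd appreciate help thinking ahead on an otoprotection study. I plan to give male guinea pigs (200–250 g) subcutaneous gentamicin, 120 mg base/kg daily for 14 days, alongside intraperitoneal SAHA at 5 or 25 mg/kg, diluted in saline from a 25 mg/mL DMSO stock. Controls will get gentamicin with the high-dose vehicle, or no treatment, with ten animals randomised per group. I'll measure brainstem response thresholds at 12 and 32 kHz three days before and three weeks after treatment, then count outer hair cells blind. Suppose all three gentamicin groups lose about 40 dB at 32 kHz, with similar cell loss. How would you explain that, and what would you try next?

Gentamicin enters hair cells largely through their transduction channels and persists there, damaging the basal, high-frequency outer hair cells first. SAHA is a reversible histone deacetylase inhibitor that is cleared within hours. To protect, it must cross the blood–labyrinth barrier and act for long enough against a continuing insult.

Your high dose also delivers 1 mL/kg of DMSO, about 1.1 g/kg daily, and DMSO is biologically active, so could it be hiding a benefit? Your vehicle group receives the same amount, so any shared effect drops out of that comparison. A 40 dB loss also leaves ample room to see rescue. Masking would require DMSO specifically to cancel SAHA's action, and the low-dose group, with a fifth as much solvent if simply diluted, does no better. The solvent is therefore an unlikely explanation.

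The straightforward reading is that systemic SAHA gave no substantial protection at these doses, with thresholds and cell counts agreeing. Ten animals per group could miss a small benefit: assuming a standard deviation of 10–15 dB, you could reliably detect roughly 15–20 dB. My leading explanation would be too little or too brief cochlear exposure, although these results cannot separate that from deacetylase inhibition simply being ineffective against this injury.

Next, I would run a short exposure study. Give 25 mg/kg or vehicle, and collect plasma, perilymph and cochleae at about 1, 4 and 24 hours. Measure SAHA by LC–MS/MS and stain outer hair cells for acetylated histones H3 and H4, using spleen or liver as a positive control for drug action. If acetylation rises peripherally but only weakly or briefly in the cochlea, try sustained round-window delivery, with vehicle in the opposite ear, during the same gentamicin course. If cochlear acetylation is already strong and sustained, more SAHA is unlikely to help, and I would move to another target, such as hair-cell uptake of gentamicin.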